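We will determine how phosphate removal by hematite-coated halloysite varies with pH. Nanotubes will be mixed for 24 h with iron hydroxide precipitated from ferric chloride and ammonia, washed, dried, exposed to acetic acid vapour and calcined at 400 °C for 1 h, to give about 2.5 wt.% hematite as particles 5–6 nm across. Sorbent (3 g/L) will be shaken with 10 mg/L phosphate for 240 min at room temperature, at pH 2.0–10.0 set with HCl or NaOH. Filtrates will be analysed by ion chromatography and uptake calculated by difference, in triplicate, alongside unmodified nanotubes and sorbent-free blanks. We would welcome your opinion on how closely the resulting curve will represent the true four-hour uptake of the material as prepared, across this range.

The curve should represent the material's four-hour uptake closely across the whole range.

The point most open to question is pH 2, where acid might dissolve some of the coating. Your suspension holds about 75 mg/L hematite, or roughly 1 mM iron, against about 0.1 mM phosphate, so an appreciable share would have to dissolve to change the uptake. Calcined hematite dissolves very slowly in 0.01 M HCl at room temperature, and stripping it takes much stronger acid, heat, a reductant or a good chelator. Even allowing for the small particles, a rough estimate is a loss of around a percent or less in four hours, which would not reshape the curve. Solubility falls steeply at higher pH and remains negligible at pH 10.

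The blanks account for losses to vessels and filters, and the unmodified nanotubes show what the coating adds. Expect stronger uptake in acidic solution and a decline through neutral to alkaline pH, as the surface loses positive charge and hydroxide competes for sites. The design is sound as proposed.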